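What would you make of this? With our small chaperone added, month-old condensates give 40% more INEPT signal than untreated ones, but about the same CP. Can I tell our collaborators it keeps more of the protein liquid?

Not yet. My first reading is that the chaperone makes the already mobile protein move faster, while about the same amount turns solid. INEPT depends strongly on transverse relaxation, so a modest change in motion can add 40% without adding any liquid protein. If much material had been kept out of the solid, CP should have fallen.

I would work through these checks:

1. Rule out the simple contributions. Normalise to the amount of client protein in each rotor, and match temperature and tuning. Look for chaperone peaks too, since small heat shock proteins have flexible tails. These matter mainly if the chaperone is labelled or the client is not.
2. Test for faster motion. Measure proton and carbon T2 in both samples and correct for losses during the INEPT delays. If the gap disappears, mobility explains it.
3. Measure the populations. Record direct carbon spectra without NOE, with a recycle delay of five times the longest T1, often 10 to 15 seconds for aliphatics. Compare the sharp component under low-power decoupling with the total under high-power decoupling.
4. Compare several ages. Ageing alone can raise INEPT even after CP levels off, probably through faster tumbling, so a stronger signal needn't mean slower ageing. This may not hold for your protein, so check integrals and linewidths in both samples from the first hours onwards.

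Your interpretation could still be right if the mobile pool is small. Going from 10% to 14% mobile is a 40% gain, yet the rigid pool only drops from 90% to 86%, which is easily lost in CP variability. Protein could also be coming from an intermediate state that neither experiment sees well. Aim for three independent preparations to resolve a difference that small.

Even a larger mobile fraction could be floppy segments attached to fibrils. To call it liquid, add FRAP or diffusion NMR showing that whole molecules move. A gel of the supernatant will reveal whether the chaperone simply keeps more protein dissolved outside the droplets.

For now, you could write: "At one month, chaperone-treated condensates give 40% more signal from mobile segments, with little change in rigid signal. We are testing whether this reflects more mobile protein or faster motion."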